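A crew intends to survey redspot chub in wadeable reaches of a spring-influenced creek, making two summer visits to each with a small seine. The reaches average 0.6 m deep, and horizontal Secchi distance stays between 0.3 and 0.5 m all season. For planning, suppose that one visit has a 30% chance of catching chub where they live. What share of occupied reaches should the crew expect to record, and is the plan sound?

A record requires both that chub occupy a reach and that the crew detects them. Let ψ be the probability of occupancy and p the chance of detection on one visit to an occupied reach. With independent visits and constant p, both visits fail with probability (1 − p)². The expected fraction of all reaches with a record is therefore ψ[1 − (1 − p)²].

Choosing a method means comparing p under the same conditions. In mostly clear, spring-influenced streams, snorkeling typically gives two to three times the p of a small seine for open-water minnows, so netting alone leaves more occupied reaches blank. But snorkeling calls for visibility above 1 m. This creek offers half a meter at best, so that multiplier does not apply and capture is the appropriate choice.

Inserting the assumed p = 0.3 gives 1 − 0.7² = 0.51. The crew should expect to record about half of the occupied reaches if that planning value holds. They should seine as intended and fit an occupancy model to the repeat visits to estimate p and ψ.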